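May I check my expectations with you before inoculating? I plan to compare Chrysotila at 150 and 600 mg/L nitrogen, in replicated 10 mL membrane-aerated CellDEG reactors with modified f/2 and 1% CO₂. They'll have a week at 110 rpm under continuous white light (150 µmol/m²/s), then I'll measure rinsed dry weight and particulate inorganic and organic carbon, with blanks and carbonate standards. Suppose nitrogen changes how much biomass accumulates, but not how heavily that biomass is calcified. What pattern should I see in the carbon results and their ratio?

My first thought is whether continuous light could suppress coccolith formation, since calcification can be tied to the cell cycle. But coccolithophores can grow and calcify without a dark period, and 150 µmol/m²/s is moderate. Both treatments share that lighting, so it might shift their common ratio. To spoil the comparison, it would have to affect them differently or push inorganic carbon down to blank levels, and I see little reason to expect either.

I also wonder about 1% CO₂, which can acidify ordinary seawater enough to dissolve calcite. Here photosynthesis draws CO₂ down and, assuming the nitrogen is nitrate, its assimilation adds alkalinity, so that pressure should ease as the cultures grow. A large difference in dissolution would be needed to separate the ratios. Final pH and alkalinity would help you interpret any such surprise, but I wouldn't redesign around it.

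So, under your supposition, I expect particulate inorganic and organic carbon per reactor to change by the same factor, roughly tracking dry weight, while their ratio stays the same within measurement error. If one treatment yields twice the biomass, it should contain about twice as much of each carbon pool, with similar amounts of each per gram of dry weight. Plotted against each other, the two pools should fall along one line through the origin. Fourfold more nitrogen needn't give fourfold more biomass, since light or another nutrient may become limiting. More total carbonate in the denser culture would simply reflect more equally calcified biomass.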